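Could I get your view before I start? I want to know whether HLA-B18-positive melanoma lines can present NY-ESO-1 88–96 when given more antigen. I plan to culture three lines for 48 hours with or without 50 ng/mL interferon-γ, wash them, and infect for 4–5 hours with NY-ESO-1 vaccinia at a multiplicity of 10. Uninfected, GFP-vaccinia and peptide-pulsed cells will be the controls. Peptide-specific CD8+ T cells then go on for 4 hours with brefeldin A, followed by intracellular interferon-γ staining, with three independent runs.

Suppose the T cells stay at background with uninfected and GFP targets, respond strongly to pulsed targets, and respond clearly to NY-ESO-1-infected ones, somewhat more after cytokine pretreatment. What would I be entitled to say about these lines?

If this result misled me despite clean controls, where would the error lie? I would look first at vaccinia, which suppresses host protein synthesis and could alter processing. The GFP virus shows that infection alone doesn't stimulate the T cells, but cannot show how infection affects NY-ESO-1 handling. To overturn the conclusion, though, the virus would have to create a processing ability that these cells otherwise lack. Over these few hours, presentation still depends on the cell's own proteasomes, TAP and HLA, and viral interference would more plausibly reduce it. The increase after interferon-γ fits ordinary processing, so I don't find this a serious alternative.

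Could something other than the melanoma cells be presenting? HLA-B18-positive T cells might acquire virus or antigen, but they would have to process it during a short assay in brefeldin A, which blocks export of newly loaded class I molecules. That seems unlikely to explain a clear response.

I would therefore say that these lines can process NY-ESO-1 and present the 88–96 epitope to specific CD8+ T cells when extra antigen is supplied by recombinant vaccinia, and that interferon-γ pretreatment modestly enhances recognition. Their endogenous presentation is below this assay's detection limit. For lines that express NY-ESO-1, this is consistent with antigen supply being limiting, rather than an absolute processing or HLA defect. I wouldn't attribute the cytokine effect specifically to immunoproteasomes, since HLA and TAP also rise, or infer that unmanipulated tumours would be recognised.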